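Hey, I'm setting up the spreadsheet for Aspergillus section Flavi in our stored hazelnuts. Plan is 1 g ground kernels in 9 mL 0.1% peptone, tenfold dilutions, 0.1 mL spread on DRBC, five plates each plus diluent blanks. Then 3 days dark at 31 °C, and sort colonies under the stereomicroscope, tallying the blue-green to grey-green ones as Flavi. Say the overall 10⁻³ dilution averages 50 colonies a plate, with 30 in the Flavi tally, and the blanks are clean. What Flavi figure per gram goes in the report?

Each plate receives 0.1 mL of a 10⁻³ dilution, or 10⁻⁴ g of kernels, so 30 colonies represents 3 × 10⁵ CFU/g and 50 represents 5 × 10⁵. Crowding should be modest, since DRBC restricts spreading and each colony has roughly a square centimetre.

The difficulty is what the tally contains. Section Flavi typically produces yellow-green to olive or deep green conidia. Blue-green to grey-green points towards Penicillium or Aspergillus fumigatus, both plausible on stored nuts. Timing adds to this, because growth precedes colour: after three days on DRBC, some true Flavi may still be white or yellow. Your rule would therefore count other moulds while leaving real Flavi among the other 20 colonies, and clean blanks cannot reveal that.

No Flavi figure should go in the report from this tally. You can record 5 × 10⁵ CFU/g total fungi, including 3 × 10⁵ CFU/g unidentified blue-green to grey-green moulds. Change the criterion to yellow-green or olive colonies with Aspergillus heads, reread at about five days, and confirm representatives on AFPA, where A. flavus and A. parasiticus give an orange reverse. Then multiply the confirmed mean count per plate by 10⁴.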